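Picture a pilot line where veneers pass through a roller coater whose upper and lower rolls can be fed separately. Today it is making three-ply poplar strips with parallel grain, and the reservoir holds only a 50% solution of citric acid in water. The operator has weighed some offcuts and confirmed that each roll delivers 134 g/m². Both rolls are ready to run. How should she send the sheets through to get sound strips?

In a citric acid joint, the wood's own polymers do the sticking. The acid esterifies them where the surfaces touch, so habits learned from ordinary glue can mislead you. Run both rolls and every joint contains two coated faces, an arrangement that invites severe delamination in poplar.

She should therefore keep the lower roll clean and dry. Two sheets go through, receiving 134 g/m² on top, and the third bypasses the coater. After six hours at 60 °C, she stacks the coated pair facing upward and caps them with the third. Now acid meets bare wood at both joints. That is the thing to remember.

She presses at 180 °C, holding 1.5 MPa for five minutes and 3 MPa for ten, then 1.5 and 0.5 MPa for two and a half minutes apiece.

Is the trouble where the acid sits, or how much there is? We don't know. She can check by also making strips with half doses and full doses on both faces, then comparing edges and dry shear.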